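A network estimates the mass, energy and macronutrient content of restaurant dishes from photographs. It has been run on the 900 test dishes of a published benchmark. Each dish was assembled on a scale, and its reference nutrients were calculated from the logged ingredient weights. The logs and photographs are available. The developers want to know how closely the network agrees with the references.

Start with how a reference is made. For any nutrient, R = Σ wᵢcᵢ, where wᵢ is an ingredient's logged weight and cᵢ its nutrient content per gram. Overstating one weight by Δ raises R by E = Δcᵢ. Every nutrient that ingredient supplies is affected, so an oil error damages mass, fat and energy while sparing protein.

The network sees the real portion. Its residual, d = prediction − reference, therefore shifts by −E. If k of n dishes carry such a large error, and k is small relative to n, three things follow:

- The mean residual falls by kE/n.
- Mean absolute error (MAE) rises by about kE/n.
- The residual standard deviation grows from s to about sqrt(s² + kE²/n).

The square makes rare mistakes dominant. Suppose three of the 900 references are 9,000 kcal too high and s is 80 kcal. MAE gains about 30 kcal, while the standard deviation exceeds 500 kcal. Direct scoring would yield limits that mainly describe the log.

Difficult dishes also produce large residuals, so faulty references must be identified without the predictions:

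1. Tabulate quartiles, standard deviations and extremes for all targets in every split, looking for physically impossible values.
2. Since the error enters through wᵢ, compare each weight with customary portions and verify the sums, even when total mass looks ordinary.
3. Examine flagged photographs. Repair weights only with independent evidence, and recompute mass and every nutrient. Keep authentic large dishes, omit irreparable ones from the corrected version, and record each change.
4. Using the same predictions for both label versions, calculate MAE = mean(|d|), percentage error = 100 × MAE / mean(R), and Bland–Altman limits = mean(d) ± 1.96 × SD(d). Recalculate mean(R) each time.
5. Report both, stating how many dishes were altered or omitted. The original connects to published scores, and the corrected better measures accuracy.

Finally, check the Bland–Altman plots for isolated points still controlling the limits. These warrant inspection, but residual size alone cannot justify removal.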